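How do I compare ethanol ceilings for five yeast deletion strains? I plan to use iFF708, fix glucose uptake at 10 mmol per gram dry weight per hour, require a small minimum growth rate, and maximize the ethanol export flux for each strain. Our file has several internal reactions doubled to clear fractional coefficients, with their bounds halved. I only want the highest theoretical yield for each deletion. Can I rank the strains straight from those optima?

A reaction's numerical flux depends on how its equation is written: double the coefficients and half the flux carries the same material. This matters when an objective adds fluxes together, as linear MOMA and total-flux minimization do. The rewritten reaction takes on a different weight, which can change the preferred route.

Your objective is ethanol export alone. The doubled reactions have correspondingly halved bounds, so they permit exactly the same chemical conversions, and they contribute no terms to the objective. Your maxima are unaffected. You can rank them directly, with no scaling correction.

Here is the standard procedure.

1. Apply the same medium, oxygen limit, maintenance requirement and minimum growth rate to every strain. Fix glucose uptake at your chosen value and close uptake of other carbon sources.
2. Maximize ethanol export in the intact model at steady state to get a baseline.
3. Starting from a fresh copy each time, apply a deletion through the gene rules and set the disabled reactions' bounds to zero.
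4. Maximize export again and confirm that the solver reports an optimum. Record an infeasible strain separately, since it cannot satisfy the conditions you imposed.
5. Divide ethanol export by the magnitude of glucose uptake, here 10, to obtain moles of ethanol per mole of glucose. A value above two should send you looking for an unbalanced reaction or an unintended nutrient.
6. Sort the yields, treating differences within solver tolerance as ties. No deletion should beat the baseline, because removing reactions can only restrict the possibilities.

Several internal flux patterns may reach the same maximum, but they all give the same yield, so you have no need to choose among them. Run the five optimizations and report the ranking as maximum theoretical ethanol yields.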